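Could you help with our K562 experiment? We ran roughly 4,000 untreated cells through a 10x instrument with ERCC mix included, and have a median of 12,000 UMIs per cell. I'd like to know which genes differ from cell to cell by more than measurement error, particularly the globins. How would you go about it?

Drop the ERCCs and calculate a Poisson baseline. In uniform RNA droplets, endogenous genes are nearly Poisson given depth, while spike-ins can be much noisier, so a fitted curve could hide your globins.

Using gene counts k_i and endogenous totals N_i from n cells, compute M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Noise gives V/M ≈ 1. Keep genes exceeding simulated Poisson(N_i × M) ratios at your chosen false discovery rate.

Experience varies between labs, so check that your weakly expressed genes, or ideally an RNA-only control, give ratios near 1.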